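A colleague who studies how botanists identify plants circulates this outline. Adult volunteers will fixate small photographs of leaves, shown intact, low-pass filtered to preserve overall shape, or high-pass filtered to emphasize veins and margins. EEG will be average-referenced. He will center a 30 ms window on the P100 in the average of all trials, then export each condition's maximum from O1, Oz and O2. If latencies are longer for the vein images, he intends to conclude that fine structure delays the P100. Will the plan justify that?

The detail that stands out is that one condition consists of small, central high-pass images, scored by an occipital maximum against an average reference. When such images are faces, adults can show a negative peak at O1, O2 and Oz in the P100 window. That may not carry over to leaves, but it is a risk that this plan needs to check.

If the vein images did produce a trough, its highest point could fall at the end of the window. The exported latency would then look like the predicted delay without belonging to any P100. The average of all trials could still look normal, with the other two conditions masking the trough. As written, therefore, the plan cannot establish the conclusion.

I recommend these revisions:

1. Include PO7 and PO8 in the recording, and name them as the intended measurement sites for all three image types.
2. Before exporting anything, display each image type by itself at those sites and at O1, Oz and O2. Continue through the following negative wave in the N170 range.
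3. Require a distinct positive peak ahead of that wave in every condition at whichever sites are scored.
4. Leave the order open. Even with faces, labs obtain conflicting results, with high-pass peaks earlier or later and smaller or larger, so inspect what the leaves actually produce.
5. Abandon the 30 ms window, which could cut off a shifted peak. Begin at 60 to 140 ms for all conditions, and expand it for all of them if any peak lies at or beyond a border.
6. Withhold a P100 latency from any condition with no positive peak, even laterally.

If all three image types are clearly positive occipitally, the original electrodes are acceptable. If the vein images are negative there but positive laterally, test for the delay using only PO7 and PO8 in every condition.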